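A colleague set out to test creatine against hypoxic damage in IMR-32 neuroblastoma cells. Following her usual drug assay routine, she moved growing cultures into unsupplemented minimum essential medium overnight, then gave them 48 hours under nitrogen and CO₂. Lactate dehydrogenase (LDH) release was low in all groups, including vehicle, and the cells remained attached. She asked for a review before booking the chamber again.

Most people would hunt for a leak and extend the exposure. The seals deserve a check, but the first thing to change is the medium. Neuroblastoma cells that have glucose but no serum can escape most hypoxic injury, probably because they spend less ATP making protein. This run therefore says little about creatine.

She should drop the overnight starvation. Fresh medium containing 10% fetal calf serum should be equilibrated under 95% N₂/5% CO₂ for about 15 hours and applied, with treatments, just before hypoxia. Percent release is 100 × (sample − blank)/(maximum − blank), using matching cell-free medium and Triton-lysed wells for each condition.

The explanation needs testing, since it derives from one line and some non-neuronal tumour lines respond oppositely. She should first compare full serum with none, in hypoxia and air, at 24, 48 and 72 hours, and choose clear but partial injury. Cycloheximide at 5 µg/mL should protect. If creatine also does, she should measure whether it slows translation.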